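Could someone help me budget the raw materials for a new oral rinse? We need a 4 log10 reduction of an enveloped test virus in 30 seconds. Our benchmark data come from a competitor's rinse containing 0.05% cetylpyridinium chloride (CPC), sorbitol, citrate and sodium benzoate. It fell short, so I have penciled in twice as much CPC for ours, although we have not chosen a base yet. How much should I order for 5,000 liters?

At 0.1% (w/v) you would need 5 kg, but hold the order. Your benchmark contains benzoate, which suppresses CPC, so its failure does not show that 0.05% is too little. Have the lab compare that rinse with plain 0.05% CPC and with CPC plus benzoate, at equal pH, soil load and contact time. If plain CPC passes, a different preservative might halve your purchase. Add your candidate excipients back individually, then confirm the final formula. Data on this antagonism are sparse, so let those measurements set the dose.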